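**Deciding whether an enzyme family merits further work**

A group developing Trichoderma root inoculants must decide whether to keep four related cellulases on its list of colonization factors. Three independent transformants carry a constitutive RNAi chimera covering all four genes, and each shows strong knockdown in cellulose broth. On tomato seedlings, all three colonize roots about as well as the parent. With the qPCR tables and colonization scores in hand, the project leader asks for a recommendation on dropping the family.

Measure all four transcripts in colonized tomato roots before making any recommendation. Normal colonization counts against a role for these genes only if they were silenced during colonization. The broth data cannot establish that. Even under a constitutive construct, targets suppressed in culture can recover or surpass parental levels in a host, perhaps through cross-regulation within the family. A plant-extract medium is also an unreliable guide.

1. Follow the parent over time in the seedling system used for scoring. Choose early and established stages that include every target's induction, since some may rise late.
2. Inoculate seedlings with each available line, the parent and an empty-vector control. Harvest at least three biological replicates per stage. Keep free-living cultures only for comparison and to reveal growth defects.
3. Assay each target and the untargeted paralogs separately. Place primers outside the chimera's fragments so that its own RNA is not counted.
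4. Using stable, fungus-specific references, calculate ΔCq = target Cq − mean reference Cq. Then calculate ΔΔCq = line ΔCq − parent ΔCq, both from roots at the same stage. Relative expression is 2^(−ΔΔCq) when efficiencies are near 100%.
5. Rank the lines on each gene's root values, because a family average can conceal overexpression. Weigh abundance too, as a sharply induced transcript may remain minor.
6. Repeat the colonization assay with the best lines, measuring transcripts again and total cellulase activity where feasible. Substantial activity can survive good knockdown.

If independent lines show all four genes silenced in roots, reduced activity and normal colonization, lowering the family's priority is reasonable. If the same genes escape in every line, keep the question open and redesign the construct, or limit the verdict to the silenced members.

Condition-dependent silencing is documented in only a few fungal pathogens, so its frequency in beneficial fungi is uncertain. The root measurements test it directly, although they may expose a failing construct without supplying a better line.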